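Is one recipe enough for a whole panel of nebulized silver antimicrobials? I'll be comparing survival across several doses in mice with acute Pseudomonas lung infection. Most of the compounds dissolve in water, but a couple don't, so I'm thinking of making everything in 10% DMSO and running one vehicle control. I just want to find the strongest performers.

That recipe could hide them. Soluble silver carbenes such as SCC1 and SCC22 give less survival benefit as you raise the dose in 10% DMSO, sometimes none, whereas benefit in water stays level or climbs. Differences between runs might explain some of that, but DMSO probably interacts with dose, which your control can't cancel.

Make the soluble compounds in sterile water and use DMSO only for the other two. Run an infected sham alongside each vehicle, score treated survival minus matching sham survival, and pick winners only among compounds sharing a vehicle.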